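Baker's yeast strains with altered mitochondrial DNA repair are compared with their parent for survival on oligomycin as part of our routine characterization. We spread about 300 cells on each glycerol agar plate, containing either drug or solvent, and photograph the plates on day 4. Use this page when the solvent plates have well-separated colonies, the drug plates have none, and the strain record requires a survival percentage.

Incubate the drug plates longer before recording zero, because slowly dividing survivors may still be invisible.

1. Plate the strains with spares and keep exposure continuous. A brief treatment would measure recovery after drug removal.
2. Count solvent plates on day 4, before colonies merge. Check drug plates too, since plentiful early colonies suggest resistance.
3. Inspect spares microscopically every few days. Enlarging groups of budding cells show that survivors need more time.
4. Protect plates from drying and wait until those groups are countable. This wait determines whether survivors are detected at all. No endpoint is established for these strains, so follow the spares.
5. Count all treated strains together, including tiny colonies, so that exposure is equal. Report 100 × drug colonies / solvent colonies for each, with both counting days.
6. Retest late colonies. High survival with the same delay favors tolerance over rare mutants.
7. Run a complemented strain and an unrelated drug equally long to check specificity. Persistent mitochondrial damage may limit rescue.

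Late colonies cannot distinguish slow growth from regrowth after drug decay.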